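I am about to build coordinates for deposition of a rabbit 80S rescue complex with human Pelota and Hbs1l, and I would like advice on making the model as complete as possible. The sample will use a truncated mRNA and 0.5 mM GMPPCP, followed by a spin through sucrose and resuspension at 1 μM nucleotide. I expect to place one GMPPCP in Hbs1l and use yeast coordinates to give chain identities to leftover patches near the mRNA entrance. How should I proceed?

Maps of this complex can, anecdotally, contain GMPPCP-like density outside the GTPase, at the latch between h18, h34 and uS3, even with just 1 μM in the final buffer. Copying the yeast assignment could therefore put Hbs1l N-terminal residues into a ligand's density.

Draw up your candidate ligands from the whole preparation, each at its maximum concentration, so that GMPPCP counts as 0.5 mM. Build the traceable chains, including Pelota's β3′-β4′ loop in the channel. Then test GMPPCP in any compact latch density, reserving yeast coordinates for features that look folded or connect to a chain. If a vacant-channel map exists with the same factors but no GMPPCP, see whether the feature weakens there at matched resolution.

Why would a diluted nucleotide be there? The cause is unknown. It might enter the empty channel during assembly and survive the spin, or it might bind from the final buffer. The density could also be something co-purified.

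If GMPPCP fits, annotate it as a probable reconstitution artifact, with the assembly concentration and no functional claim. If it fits badly, or the feature persists without it, deposit the site unmodeled.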